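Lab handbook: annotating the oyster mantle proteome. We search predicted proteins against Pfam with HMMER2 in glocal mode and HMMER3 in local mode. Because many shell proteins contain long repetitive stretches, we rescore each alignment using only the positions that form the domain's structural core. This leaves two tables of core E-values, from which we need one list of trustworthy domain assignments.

1. Run proteins of known superfamily through both pipelines, because their wrong-superfamily hits show how errors score.
2. For each program, find the core E-value cutoff that passes your target fraction of those reported errors. A shared cutoff misleads because HMMER3's errors tend to look more significant after rescoring.
3. Filter each table at its own cutoff. Expect HMMER3's to be roughly 100 to 1,000 times stricter.
4. Confirm the rates on held-out superfamilies, since that range rests on limited evidence and may shift with your settings.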